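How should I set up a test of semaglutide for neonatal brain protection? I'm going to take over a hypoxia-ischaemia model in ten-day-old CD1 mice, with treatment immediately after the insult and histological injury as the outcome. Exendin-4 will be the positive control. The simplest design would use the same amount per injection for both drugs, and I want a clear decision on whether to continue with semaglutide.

Matching the doses could give me the wrong decision. At exendin-4's 0.5 µg/g, semaglutide does not reduce injury scores, and I should expect to lose more pups. It brings on hypoglycaemia within 30 minutes that is still there a day later. The harm may come from that or from something else, such as dehydration, so I'll cut the dose and supply glucose together.

First, I'll give semaglutide once, intraperitoneally, at 0.25 µg/g, straight after the insult, with 2 mg/g glucose by mouth. For a 6 g pup, that means 1.5 µg of drug and 12 mg of glucose. This prevents the hypoglycaemia, avoids the extra deaths and roughly matches exendin-4's protection. Switching to subcutaneous injection is no shortcut, as that also causes hypoglycaemia.

Second, I'll leave exendin-4 at four intraperitoneal doses of 0.5 µg/g, 12 hours apart. I'll include injured pups given vehicle plus glucose, so that I don't credit the drug with an effect of the supplement.

Third, I'll take blood glucose readings from injured animals at 30 minutes, 2 hours and 24 hours after drug or vehicle, and use them to decide on repeat glucose feeds.

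Fourth, I'll score the brains blind and list deaths for each arm. If dead pups get the maximum score, I'll also present survivors on their own, because a few maximum scores can cancel a benefit.

Fifth, if I see no protection, I'll go back to the readings. Lower glucose with drug means reducing the dose, adding glucose and confirming correction. Equally low values in both groups send me to the injury procedure and feeding. Normal values send me to other toxicity, exposure, timing and statistical power.

I'll write 0.25 µg/g plus oral glucose into the protocol now and base the decision on that arm.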